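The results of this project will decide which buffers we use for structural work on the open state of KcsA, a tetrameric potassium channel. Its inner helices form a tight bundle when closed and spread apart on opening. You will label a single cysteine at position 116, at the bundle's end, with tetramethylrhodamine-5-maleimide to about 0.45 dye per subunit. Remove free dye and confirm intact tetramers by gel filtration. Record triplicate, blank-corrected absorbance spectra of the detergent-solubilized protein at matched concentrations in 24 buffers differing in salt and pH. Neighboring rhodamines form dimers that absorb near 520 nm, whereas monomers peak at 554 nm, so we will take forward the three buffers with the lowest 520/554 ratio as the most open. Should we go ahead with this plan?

At 0.45 dye per subunit, will enough rhodamines have a partner? With random labeling, the chance that both adjacent subunits are empty is 0.55 squared, or 0.30, so about 70 percent of dyes have a neighbor. That is ample, and the isolated dyes add a constant background if one preparation supplies every buffer. Could pH alter the dye itself? Tetramethylrhodamine absorbance changes little over the usual gating range, so that worries me little.

But does opening actually pull the dyes out of contact? A dimer needs two ring systems stacked face to face, and losing it reports movement when the anchors separate beyond the tethers' reach. Here, adjacent attachment sites move from roughly 10 Å apart to around 20 Å. The diagonal distance grows more, but each dye can still pair with the one beside it. Since each ring system sits about 10 Å from its cysteine, neighbors could plausibly stack in the open channel too.

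Would they at least stack better when it is closed? I can't count on that. Tightly packed helices occupy the space between the anchors and may force the bulky dyes outward, away from each other. Opening could give them room to turn and meet. The ratio might therefore fall, stay flat or rise on opening, and the lowest values could even select closed channels.

Salt adds another ambiguity, because it can change hydrophobic stacking and dye partitioning into detergent without moving the gate. Triplicates would faithfully reproduce either error, and gel filtration would reveal neither.

I would hold off on ranking the buffers this way. I am unsure whether the signal really reverses, but confident that its direction needs establishing. First measure the same label on constitutively open and closed-stabilized channels in a common buffer. If they separate clearly, carry both references through the 24 buffers and choose the three where the test protein lies nearest the open reference, relative to the span between the two.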